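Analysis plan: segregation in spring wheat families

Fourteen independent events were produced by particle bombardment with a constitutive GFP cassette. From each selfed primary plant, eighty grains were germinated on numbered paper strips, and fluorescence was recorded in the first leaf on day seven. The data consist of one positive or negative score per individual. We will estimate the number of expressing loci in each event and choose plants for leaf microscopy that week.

Each family's counts will be tested directly against 3:1, 15:1 and 1:1. We will calculate chi-square as the sum of (observed − expected)²/expected over both classes and reject a ratio above 3.84. A fit to 3:1 will be read as one expressing locus, and a fit to 15:1 as two unlinked expressing loci. Families fitting 1:1 or no ratio will be reported as such. Positive plants will go straight to microscopy.

Fluorescence counts can overstate the supply of expressing seedlings when they are taken from endosperm, because a bombarded insert may be active there and silent in the embryo. Our scores come from the leaves of the very plants we will use. No inference between tissues is involved, so we need neither a paired endosperm comparison nor a deduction from the positive counts.

Locus estimates will not be presented as copy numbers, since several linked copies can segregate together. Dark plants will be described as non-expressing unless PCR shows that they lack the transgene. Any line retained will be scored again in the next generation.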